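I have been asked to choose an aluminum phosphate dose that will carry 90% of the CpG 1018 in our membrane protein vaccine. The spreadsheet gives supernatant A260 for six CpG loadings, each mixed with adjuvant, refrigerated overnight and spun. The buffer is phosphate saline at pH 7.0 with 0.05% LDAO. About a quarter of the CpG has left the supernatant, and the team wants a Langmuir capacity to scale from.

My dose will only be right if that missing quarter is on the aluminum. But aluminum phosphate is negative and should bind little CpG. I suspect the LDAO first, since at 0.05% it can remove free CpG, apparently by precipitation, even from neutral saline that looks clear. A mineral-free tube in this buffer would lose CpG too, so I cannot simply normalize to it.

Reports of this effect are mixed, so I will test our materials. I need aluminum-free CpG with no LDAO, the antigen carryover level and 0.05%, all held and spun like the samples. After reading against matched blanks, I will divide each concentration by the detergent-free value.

Only conditions with complete recovery, within replicate error, can go into the fit. There I will use bound fraction = 1 − supernatant/control and check it against the bare adjuvant's zeta potential.

If binding disappears along with the detergent, scaling up is pointless. I would propose adsorbing CpG to aluminum hydroxide in about 2 mM phosphate before adding antigen, then rechecking the complete formulation during storage.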